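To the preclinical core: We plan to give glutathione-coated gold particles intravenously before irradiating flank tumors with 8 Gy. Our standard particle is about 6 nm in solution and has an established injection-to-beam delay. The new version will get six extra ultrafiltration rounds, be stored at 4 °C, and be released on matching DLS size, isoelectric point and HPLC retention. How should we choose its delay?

Your extra purification could sort particles by size, just where the body sorts them sharply too. Kidney filtration falls steeply around 6–8 nm, so losing the smallest particles can prolong circulation. DLS favors large particles and can miss a 1–2 nm shift. For your gold this is only a suspicion, but the old delay could put the beam through healthy tissue still rich in sensitizer.

Passing those three release tests won't establish equal pharmacokinetics. Send us both versions for side-by-side Taylor dispersion sizing with ICP-MS detection. Whatever the sizes, we should then inject each at treatment dose in your model and sample at the old delay, 1, 4 and 24 hours and 7 days, with at least three mice per point. We'll measure gold in blood, tumor, kidney, liver, spleen and tissues in the field. Choose a delay at which blood and neighboring tissue have cleared while the tumor remains loaded.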